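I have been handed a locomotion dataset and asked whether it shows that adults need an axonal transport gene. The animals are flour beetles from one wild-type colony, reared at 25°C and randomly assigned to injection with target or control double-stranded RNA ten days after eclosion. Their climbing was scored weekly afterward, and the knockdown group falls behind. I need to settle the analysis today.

First I must establish when silencing could have begun. In flies carrying a hairpin under nSyb-Gal4 and Gal80-DD, it can begin during development despite trimethoprim at 25°C, which is why those crosses also need 18°C rearing. These beetles first met the RNA as ten-day-old adults, so their development was untouched, and cooler rearing would add nothing.

I will compare the climbing trajectories as usual, allowing for repeated measurements. With the routine confirmation of knockdown and specificity, I can read the difference as an adult requirement.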